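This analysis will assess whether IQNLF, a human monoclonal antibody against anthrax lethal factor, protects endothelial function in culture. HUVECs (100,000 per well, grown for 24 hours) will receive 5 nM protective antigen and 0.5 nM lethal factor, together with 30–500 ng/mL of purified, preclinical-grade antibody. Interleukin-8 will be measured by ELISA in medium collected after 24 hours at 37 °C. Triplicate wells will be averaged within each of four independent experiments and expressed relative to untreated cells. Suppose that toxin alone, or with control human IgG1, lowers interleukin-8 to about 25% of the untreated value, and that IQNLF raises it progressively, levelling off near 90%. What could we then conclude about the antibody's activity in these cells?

I'll start with whether there is enough antibody. At about 150 kDa, 30–500 ng/mL is roughly 0.2–3.3 nM IgG, or 0.4–6.7 nM binding sites, against 0.5 nM lethal factor. The series therefore runs from just below equivalence to about a thirteenfold excess of sites, which is where I'd expect a tight-binding antibody to give rising protection and then a plateau. The tenfold excess of protective antigen won't consume an antibody directed at lethal factor. Binding must also compete with uptake. Assuming a typical association rate of 10⁵–10⁶ per molar per second, capture at the top dose takes roughly a few minutes to half an hour, comparable to or faster than toxin assembly and entry. A little early escape could explain the missing 10%, although that gap may simply be assay variation.

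Could the preparation raise interleukin-8 independently of neutralisation? Endotoxin stimulates HUVECs, and the control IgG wouldn't reveal contamination specific to IQNLF. However, even 1 EU/mg would contribute only 0.0005 EU/mL at the top dose, roughly 0.05 pg/mL. That is orders of magnitude below what I'd expect to drive a nearly fourfold rise, particularly with MAP kinase signalling disabled. Independent stimulation would also have no reason to level off just below the untreated value.

I also wonder whether the plateau could be an ELISA ceiling, but untreated wells read higher still, so with samples inside the standard curve that explanation fails.

I would conclude that IQNLF specifically and dose-dependently neutralises lethal toxin's suppression of interleukin-8 in HUVECs, preventing about 87% of the loss, from (90 − 25)/(100 − 25). This demonstrates protection of that endothelial response when antibody and toxin are given together. The curve's midpoint is a potency at this toxin dose rather than a binding affinity, and barrier protection or rescue of already intoxicated cells would need separate measurements.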